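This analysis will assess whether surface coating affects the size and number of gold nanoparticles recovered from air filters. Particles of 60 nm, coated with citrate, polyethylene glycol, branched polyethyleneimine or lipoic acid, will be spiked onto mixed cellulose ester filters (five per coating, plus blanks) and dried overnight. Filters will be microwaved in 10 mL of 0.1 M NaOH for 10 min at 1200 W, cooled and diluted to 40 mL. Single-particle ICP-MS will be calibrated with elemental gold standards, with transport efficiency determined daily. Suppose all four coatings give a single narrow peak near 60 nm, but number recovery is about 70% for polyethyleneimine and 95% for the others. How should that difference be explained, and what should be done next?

The hot alkali and filter breakdown products could conceivably etch gold, but losing even 30% of each particle's mass would move the peak to about 53 nm, without reducing the count. The unchanged peak argues against dissolution.

Drying and NaOH could also cause aggregation, since high pH removes most of polyethyleneimine's stabilising charge. Explaining the deficit through small clusters would require a conspicuous population near 76 nm, the equivalent diameter of a dimer, or above. None appears, although large clumps could settle unseen.

Surfaces are the stronger candidate. Polyethyleneimine is cationic during spiking and can bind pipette tips, tubes and the negatively charged filter. Once neutralised in alkali, it leaves particles poorly protected against sticking to residue, vessel walls and uptake tubing. The other coatings remain anionic or sterically protected. Removing about a quarter of a dilute spike this way is plausible and would leave the survivors' size unchanged. A shared transport efficiency error would affect all coatings alike.

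The difference is therefore best explained as coating-dependent loss of whole particles, most likely by adsorption, with sizing preserved. Next, verify the polyethyleneimine stock's number concentration, and compare filter spikes with filter-free and post-digestion spikes to locate the loss. Measure total gold in the mixed digest and in separate aqua regia extracts of tips, emptied vessels and any residue. Gold on surfaces would confirm adsorption, while full recovery in the digest would indicate settling or sample introduction losses. Then test a dispersant or different labware at the responsible step.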